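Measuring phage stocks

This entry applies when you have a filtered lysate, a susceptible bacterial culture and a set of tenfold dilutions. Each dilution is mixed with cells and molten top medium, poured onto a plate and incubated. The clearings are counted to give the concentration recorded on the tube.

A quick count in 0.5–0.75% top agar can be severalfold too low.

1. Begin with 0.3% ordinary agar over 1.5%, because softer layers can reveal more plaques.
2. Do not substitute agarose untested, because at equally low percentages it can halve plaque width and reduce counts.
3. Plate identical dilutions in 0.2%, 0.3% and 0.5% agar, because phages differ. Accept the titer where further softening adds nothing.
4. Keep the softest recipe on that plateau that sets reliably and separates plaques, because changing overlays breaks comparability.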